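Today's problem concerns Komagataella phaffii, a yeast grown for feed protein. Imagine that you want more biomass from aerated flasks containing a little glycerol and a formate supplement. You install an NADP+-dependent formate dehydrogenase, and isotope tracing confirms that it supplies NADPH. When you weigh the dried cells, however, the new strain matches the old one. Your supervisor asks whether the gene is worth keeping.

Remember that the balance reports benefit minus cost, and your tracer says nothing about damage. Formate inhibits complex IV, which generates reactive oxygen species, or ROS. Pushing NADPH supply may add more, so a useful enzyme can look useless.

To separate the effects, you need four conditions: each strain with and without a radical scavenger. Take at least three independent clones. Use butylated hydroxytoluene at 10 mg/L, give controls the same amount of acetone solvent, and reduce the dose if the parent suffers.

Now divide engineered biomass by parent biomass under protection, and divide that by the same ratio without protection. Put a confidence interval on it using logarithms. You need two things: a value above one, and a protected engineered strain that outgrows the protected parent. If both strains improve equally, you have merely relieved a shared stress.

The evidence for this effect is narrow, and in other settings extra NADPH often lowers ROS. So check your own cells with dichlorofluorescin diacetate. The explanation fits if the gene raises the signal and the scavenger brings it down.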